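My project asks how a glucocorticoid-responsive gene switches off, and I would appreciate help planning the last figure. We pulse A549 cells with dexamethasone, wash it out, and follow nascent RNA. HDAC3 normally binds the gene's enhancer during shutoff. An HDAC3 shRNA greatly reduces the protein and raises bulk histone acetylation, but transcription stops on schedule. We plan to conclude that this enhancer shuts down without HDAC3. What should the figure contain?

The figure needs to show whether the enhancer actually lost HDAC3. One regulatory element may need very few molecules, so it can remain supplied while acetylation rises across the genome.

1. Harvest HDAC3 and non-targeting shRNA cells before hormone, at washout, and throughout shutoff. Choose times from the non-targeting cells and include late samples to catch delayed binding. Take RNA and protein from the same cultures, and confirm comparable induction.

2. Perform ChIP for HDAC3, H3K27ac, total H3, and IgG at the enhancer and a distant locus. Check that H3K27ac falls during shutoff in controls, so that it is a useful local readout.

3. Convert to percent input and subtract IgG. Divide knockdown HDAC3 by control HDAC3 at every time with clear control enrichment. Normalize acetylation to H3.

Your conclusion holds if shutoff stays normal while HDAC3 remains near background and acetylation stays high. Late binding with falling acetylation suggests residual activity. In that event, describe the requirement as unresolved and repeat the measurements using an HDAC3 degron.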